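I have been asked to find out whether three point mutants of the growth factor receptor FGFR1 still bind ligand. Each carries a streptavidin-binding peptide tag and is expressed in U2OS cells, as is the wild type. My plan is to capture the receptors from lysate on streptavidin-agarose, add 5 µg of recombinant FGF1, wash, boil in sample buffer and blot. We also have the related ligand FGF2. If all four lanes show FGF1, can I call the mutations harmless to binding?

Each band will contain everything that boiling releases, whether the receptor held it or the resin did. Recombinant FGF1 binds strongly to streptavidin-agarose itself, so a mutant that binds nothing could still give me a convincing band.

Before touching the mutants, I will incubate FGF1 and FGF2 separately with empty resin, using my planned dose and washes. I will blot those eluates beside known fractions of input and matching wild-type pull-downs. A ligand qualifies only if empty resin retains far less than receptor beads do.

If only FGF1 sticks, I will use FGF2, which works with tagged FGFR1 from U2OS lysate. That answers whether the mutants bind a ligand, although it does not measure FGF1 binding. If both stick, I will try other blocking or washes and retest.

For each receptor, I will calculate (ligand signal − empty-resin signal) / captured receptor signal. Beads exposed to lysate without tagged receptor will reveal binding to other captured material. I will also titrate the ligand downward before calling any mutant normal, since saturation hides differences.

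My benchmate asks, "Does anyone know why FGF1 clings to the beads?"

The reason is unsettled, but I can measure the background without explaining it. I will run the empty resin first and let that blot choose my ligand.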